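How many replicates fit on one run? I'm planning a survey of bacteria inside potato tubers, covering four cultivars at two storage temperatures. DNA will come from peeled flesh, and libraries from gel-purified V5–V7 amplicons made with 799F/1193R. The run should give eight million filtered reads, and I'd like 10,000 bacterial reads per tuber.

That depends on a number you don't have yet, because you are sampling something scarce inside something plentiful that resembles it. Even a selective method can let through enough of the plentiful material to use up most of an instrument's capacity.

Tuber flesh is full of plastids and mitochondria, whose rRNA genes are related to bacterial ones. Divide eight million by 10,000 and you might load 800 libraries, all too shallow to compare. Your primers and gel step can nearly eliminate host reads in poplar and olive, yet leave over 90% in tomato galls. Labs differ, so for potato this is only a suspicion.

Sequence a few tubers first, covering each cultivar. If host reads are low, keep your protocol. Otherwise, design blocking oligos that match the offending organelles' rRNA genes exactly and bacteria poorly, give them 3′ C3 spacers, and include them in the first PCR. Retest about three extracts with and without them, plus a blank.

Then divide the bacterial depth at which rarefaction levels off by your lowest bacterial fraction. If those are 10,000 and 0.1, allow 100,000 reads each, giving 80 libraries: nine replicates per group, with room for controls.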